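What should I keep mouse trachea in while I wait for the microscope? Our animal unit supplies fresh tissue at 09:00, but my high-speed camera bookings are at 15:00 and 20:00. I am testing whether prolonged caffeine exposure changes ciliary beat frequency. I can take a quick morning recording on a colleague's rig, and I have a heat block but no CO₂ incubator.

The usual choice is saline on ice, but cold plain saline promptly stops a large share of ciliated cells. Warming it is not enough, because beating then dies out within about six hours.

The missing ingredients are potassium and glucose. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter. Dissect, store and film in that, holding at 37–37.5 °C without CO₂. It supports beat frequency for twelve hours with no calcium, magnesium or buffer added. Leave out the glucose and you can rely on only about two hours.

Don't measure caffeine's effect against your morning recording. Untreated cilia in this bath get roughly a third faster over the day, and they also accelerate in rich medium. At each booking, film treated and untreated segments from the same mouse.

Support for the recipe is slim and covers only frequency. Try a complete day beside L-15 with 10% fetal bovine serum, checking pH, beating cell counts and bead flow. If your caffeine question depends on extracellular calcium, you will still need to add calcium.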